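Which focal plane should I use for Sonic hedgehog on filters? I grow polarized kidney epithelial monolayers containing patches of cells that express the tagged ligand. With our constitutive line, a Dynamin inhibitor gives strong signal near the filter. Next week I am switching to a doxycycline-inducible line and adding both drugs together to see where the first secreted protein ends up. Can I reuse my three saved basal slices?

Where Hedgehog collects under an endocytosis block depends on its expression history. In fly wing discs, constitutive protein builds up basally, possibly reflecting older protein or higher dose, whereas protein induced with the block forms apically biased puncta without that buildup. Your saved slices could therefore miss much of the new ligand.

Image from the filter to above the apical surface in 0.5 µm steps, then choose planes from XZ views. The fly pattern may not transfer, so compare both lines directly, including uninduced and inhibitor-free wells.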